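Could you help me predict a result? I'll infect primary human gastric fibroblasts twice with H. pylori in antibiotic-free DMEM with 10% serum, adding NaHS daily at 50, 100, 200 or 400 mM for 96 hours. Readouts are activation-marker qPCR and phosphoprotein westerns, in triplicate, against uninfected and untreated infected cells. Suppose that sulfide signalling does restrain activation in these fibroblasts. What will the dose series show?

The comparison assumes that treated and untreated infected cultures differ only in sulfide signalling. At 50 to 400 mM, however, NaHS adds roughly 100 to 800 mOsm per litre to medium of about 300, and can push its pH upward. Sulfide also inhibits cytochrome c oxidase at concentrations far below these. Cells commonly tolerate tens to hundreds of micromolar, so even the lowest dose is over a hundred times a usual one. Loss as gas cannot remove that excess quickly enough, and daily dosing renews it.

Normalisation will not cancel the damage, because reference transcripts and loading proteins also deteriorate in dying cells. The bacteria would probably be harmed too, removing the activating stimulus only in treated wells.

The series will therefore most likely show extensive death and detachment at every dose, fastest at the highest, with little usable RNA or protein by 96 hours. Any fall in markers or phosphorylation would reflect toxicity, even though sulfide truly restrains activation. The units should be checked, since 50 to 400 µM was probably intended. That range, with viability measurements, uninfected NaHS controls and bacterial counts, could reveal the expected dose-dependent suppression.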